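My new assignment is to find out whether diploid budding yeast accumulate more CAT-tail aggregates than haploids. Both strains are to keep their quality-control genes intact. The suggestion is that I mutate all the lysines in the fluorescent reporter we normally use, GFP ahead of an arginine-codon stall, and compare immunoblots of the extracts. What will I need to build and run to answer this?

Above all, I need a reporter that gives a smear near the wells in wild-type cells and loses it without RQC2. Lysine removal alone won't assure that. GFP stalled at rare arginine codons gets tails that way but shows no aggregates in plain extracts, so two empty lanes would tell me nothing about ploidy.

The lysine-free Protein A ZZ design does give an aggregate-like smear, albeit on limited, gel-only evidence. Could I just borrow its protein? GFP levels fall when its lysines go, so scarcity might be the explanation, but stall trigger and HA number differ too. I'll copy everything: three N-terminal HA copies, ZZ with arginines replacing lysines, lysine-free junctions, a hammerhead ribozyme and in-frame GFP, with no stop between.

I'll spin gently to avoid pelleting aggregates, boil in SDS and transfer the whole gel. My pilot will include lysine-containing and early-stop versions, with and without RQC2. An ordinary reporter in ltn1Δ cells will tell me whether extraction and transfer work. The ploidy comparison waits until that pilot shows the Rqc2-dependent smear.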